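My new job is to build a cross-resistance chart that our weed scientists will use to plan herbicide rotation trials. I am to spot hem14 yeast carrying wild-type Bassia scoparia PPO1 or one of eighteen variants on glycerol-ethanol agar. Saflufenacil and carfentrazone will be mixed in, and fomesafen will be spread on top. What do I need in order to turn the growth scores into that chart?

Ordinarily I would pour everything at one pH and mark growth as resistance, but a herbicide weakened by that medium would fill its column with false positives. In this yeast, saflufenacil hits harder at pH 3 than at pH 6, and carfentrazone goes the other way.

So wild type goes first, at both pH values. From 100 mM DMSO stocks, I need 5 mL per liter for 500 µM saflufenacil and 1 mL per liter for 100 µM carfentrazone, plus matching solvent-only plates. My defaults are pH 3 for the former and pH 6 for the latter. These doses exceed the enzyme IC50s by hundreds of times, and less might do.

Fomesafen is the column most likely to mislead. Spread on the surface, it lets this yeast grow at either pH even at 500 µM, despite inhibiting the enzyme and controlling plants. Perhaps too little gets inside the cells.

I will enter yeast scores only from plates where wild type is suppressed, and fill the fomesafen column from enzyme or whole-plant assays.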